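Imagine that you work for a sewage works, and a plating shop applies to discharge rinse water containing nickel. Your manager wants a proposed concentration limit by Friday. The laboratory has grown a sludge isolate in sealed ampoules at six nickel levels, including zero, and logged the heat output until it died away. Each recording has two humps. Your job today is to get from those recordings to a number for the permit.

You will be tempted to score the opening exponential rise. But that says nothing about the second hump, where the cells may be more sensitive. It also blends maximal rate with nutrient affinity, and one can rise while the other falls. Your limit could come out far too generous.

So put accumulated heat, H, on the horizontal axis and power, P, on the vertical. Cut the curve into its phases, leave out transitions and tails, and let H keep counting. Fit each piece with P = r0·H·(H0 − H)/(H0 − H + Hf). You obtain the maximal rate r0, the exhaustion heat H0 and the half-saturation constant Hf.

Now, for each phase, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Untreated cells sit at (0.5, 0.5). A vertical drop means lost maximal rate, a slide toward the origin means lost apparent affinity, and a sideways move means compensation.

Base your proposal on the most sensitive phase, and name it. This approach has had little testing, so confirm the figure with real sludge.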